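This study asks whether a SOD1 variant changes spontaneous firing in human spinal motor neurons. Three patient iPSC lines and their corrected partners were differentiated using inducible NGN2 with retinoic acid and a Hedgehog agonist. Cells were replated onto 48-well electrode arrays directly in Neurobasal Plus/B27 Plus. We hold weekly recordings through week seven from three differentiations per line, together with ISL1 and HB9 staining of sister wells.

The analysis will use the cultures as prepared. Immediate replating into Plus is a concern when NGN2 neurons are meant to be forebrain cells, because it shifts them posteriorly without silencing them. Such cultures need a first week in standard Neurobasal with retinoid-free B27. Our target is spinal, and the cells were deliberately given a posterior fate, so that delay is unnecessary.

1. We will confirm motor neuron identity from the ISL1 and HB9 staining and report the positive fraction for each differentiation.
2. We will apply one spike detection threshold throughout and exclude technical failures while blind to genotype. Healthy but quiet wells will remain in the dataset.
3. The primary outcome will be mean firing rate per well, calculated as total spikes divided by recording duration and electrode count.
4. A mixed model will include genotype, week, their interaction and donor pair, with random effects for differentiation and well.
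5. We will report the variant effect with its confidence interval and show each pair separately, since wells are not independent donors.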